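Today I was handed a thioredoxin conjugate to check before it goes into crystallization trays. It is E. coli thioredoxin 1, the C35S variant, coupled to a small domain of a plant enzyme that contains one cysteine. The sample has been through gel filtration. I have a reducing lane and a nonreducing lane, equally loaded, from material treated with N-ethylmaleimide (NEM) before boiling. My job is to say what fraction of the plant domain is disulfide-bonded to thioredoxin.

I should first ask whether anything could break this bond during sample preparation. That happens with some two-cysteine active sites, where the resolving cysteine apparently hides from NEM in the folded complex and attacks the neighboring disulfide on unfolding. The gel then gives only a minimum, and I would need stoichiometry and a resolving-cysteine mutant to interpret it.

Here, though, the resolving residue is Cys35, and it is already serine. Thioredoxin has just Cys32 left and the plant domain has one cysteine, so a linked pair contains no free thiol. The ordinary measurement will do.

I will confirm that the sample had the usual treatment of 20 mM NEM for 10 minutes at room temperature, followed by 5 minutes at 95°C in SDS buffer. After checking for saturation and subtracting background, I will measure the plant domain's monomer band in both lanes and calculate 1 − (nonreduced ÷ reduced). The upper band should vanish on reduction. I can report the result as the linked fraction without further constructs or special quenching.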